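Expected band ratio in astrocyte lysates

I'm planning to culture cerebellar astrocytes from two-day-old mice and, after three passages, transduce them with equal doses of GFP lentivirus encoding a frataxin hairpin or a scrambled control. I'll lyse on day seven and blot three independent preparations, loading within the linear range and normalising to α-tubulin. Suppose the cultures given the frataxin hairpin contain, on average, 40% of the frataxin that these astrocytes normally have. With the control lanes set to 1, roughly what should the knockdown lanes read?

The blot reports frataxin per unit of α-tubulin relative to scrambled cultures, whereas the 40% refers to normal astrocytes. The two figures agree provided that the control retains normal frataxin and tubulin is similar in both groups.

Lentivirus, GFP and hairpin expression could stress the control cells and shift their frataxin. However, it would have to fall by a fifth just to move the ratio from 0.40 to 0.50, and there is no particular reason to expect that a week after an ordinary, tolerated dose.

Frataxin deficiency could also disturb the cytoskeleton through oxidative stress. A denaturing blot of whole lysate measures total tubulin regardless of its polymerisation, though, and a partial knockdown is unlikely to change that abundant pool much. Even a 10% fall would only raise the reading to about 0.44.

Incomplete transduction and protein turnover need no further correction, because the stated 40% is already the average amount remaining in the cultures.

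With the controls set to 1, the knockdown lanes should therefore read about 0.4, corresponding to a reduction of roughly 60%.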